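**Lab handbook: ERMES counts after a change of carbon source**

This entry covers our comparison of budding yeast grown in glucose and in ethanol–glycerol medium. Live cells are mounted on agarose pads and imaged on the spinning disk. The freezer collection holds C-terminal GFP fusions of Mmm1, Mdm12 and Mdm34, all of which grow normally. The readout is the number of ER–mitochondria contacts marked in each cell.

Puncta appear wherever tagged protein clusters, and ER-anchored Mmm1-GFP also clusters away from mitochondria, without detectable partners, in roughly a fourth of cells.

1. Thaw the Mdm12 or Mdm34 strain, because normal growth and plausible averages do not clear the Mmm1 strain.
2. Introduce a mitochondrial matrix marker, so that you can see where each punctum lies.
3. Score puncta touching mitochondria in single slices, since projections can create false overlap.
4. If Mmm1 is unavoidable, test every punctum this way and report exclusions, because appearance is not known to identify real contacts.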